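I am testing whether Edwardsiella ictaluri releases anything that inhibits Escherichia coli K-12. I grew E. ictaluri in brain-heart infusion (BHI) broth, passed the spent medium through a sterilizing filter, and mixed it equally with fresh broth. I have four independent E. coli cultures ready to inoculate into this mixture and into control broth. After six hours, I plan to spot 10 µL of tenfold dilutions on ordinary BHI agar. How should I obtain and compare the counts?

A hasty result could credit an inhibitor for lower counts that really reflect used-up nutrients or altered pH. Your controls need attention, but your agar is suitable.

Plain BHI becomes a concern when E. ictaluri itself must form colonies. It can grow as patches, probably because isolated cells succumb to peroxide, and counting plates then call for catalase at 100 U/mL. Your filter removes those cells. The only organism being counted is E. coli K-12, which readily forms colonies on ordinary BHI, so proceed with the plates you planned.

1. Spread some undiluted filtrate on agar and incubate another portion in fresh broth as routine sterility checks.
2. Prepare a full-strength broth control and a second control of broth mixed equally with sterile saline. The second gives a rough indication of what fewer nutrients would do. Measure the pH of each medium and match them if they differ.
3. Split each of the four E. coli cultures across all three media at the same starting density. Take a starting count so that you can distinguish killing from slower growth.
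4. At six hours, make the tenfold series, mixing well and changing tips at each transfer. Place three spots per dilution on dry plates from one batch.
5. Incubate at 37 °C overnight, reading before neighbouring colonies merge.
6. Choose a dilution with about 3 to 30 colonies per spot, and check that adjacent dilutions are consistent with it. CFU/mL is the average count multiplied by the dilution factor and divided by 0.01 mL.
7. For each culture, subtract the log10 count in spent medium from that in each control. Report the mean differences with confidence intervals, treating the four cultures as the replicates.

A count below both controls would be consistent with a released inhibitor, although it would not identify the substance or entirely exclude nutrient effects.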